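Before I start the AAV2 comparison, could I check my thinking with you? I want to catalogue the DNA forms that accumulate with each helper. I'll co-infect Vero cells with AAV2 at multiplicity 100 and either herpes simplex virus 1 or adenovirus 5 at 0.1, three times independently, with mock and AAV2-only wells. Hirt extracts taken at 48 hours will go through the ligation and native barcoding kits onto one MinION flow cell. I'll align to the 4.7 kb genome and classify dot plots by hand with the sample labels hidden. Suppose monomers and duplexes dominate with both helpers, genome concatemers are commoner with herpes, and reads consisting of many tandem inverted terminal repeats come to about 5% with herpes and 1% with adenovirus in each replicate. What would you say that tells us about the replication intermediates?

The terminal repeat reads are the surprising class, so I'd first ask whether they could arise between the cell and the dot plot. ITRs form hairpins, end repair can extend them, and ligation or missed read splitting can join separate molecules. But a fold-back gives one inverted copy, while chance joining mostly gives two pieces, often with an internal barcode or adapter. Building many consecutive ITRs would take repeated joining of free ITR fragments, which dA-tailing suppresses. There is no PCR to expand repeats, and the pore doesn't copy DNA. With shared chemistry, one flow cell and a consistent fivefold helper difference, manufacture of most of these reads is unlikely. Checking their junctions for adapters is easy.

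What gets left behind or changes form matters more for the percentages. Hirt extraction loses very large DNA, and adapter ligation misses intact circles and undersamples single strands and closed hairpin ends. Packaged plus and minus strands can also anneal after extraction, so some apparent duplexes needn't have been replicating. These effects could shift the proportions substantially, but they wouldn't create tandem arrays.

I'd read your result as showing that both helpers yield mainly the unit-length and duplex forms expected from rolling-hairpin replication, while herpes favours concatemers and real ITR-repeat molecules under these conditions. That fits additional recombination or rolling-circle-like synthesis with herpes, although a 48-hour snapshot can't establish the mechanism or distinguish active intermediates from dead-end products. Report the 5% and 1% as shares of sequenced AAV reads.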